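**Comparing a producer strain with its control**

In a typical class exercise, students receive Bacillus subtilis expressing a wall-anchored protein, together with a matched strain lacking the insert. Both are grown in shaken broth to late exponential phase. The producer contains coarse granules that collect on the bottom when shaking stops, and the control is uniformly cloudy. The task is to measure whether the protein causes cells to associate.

Rolling an intact pellet and timing its dispersal is needed when cultures show no clumping, because some attachments appear only after forced contact. Here the granules show that cells already associate unaided, so ordinary settling is appropriate. Stand equal volumes at matched density in identical tubes, and sample just beneath the surface at intervals for four hours. Divide each OD600 by its starting value, and compare strains across at least three independent experiments. A faster decline in the producer indicates that the protein promotes aggregation under these conditions.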